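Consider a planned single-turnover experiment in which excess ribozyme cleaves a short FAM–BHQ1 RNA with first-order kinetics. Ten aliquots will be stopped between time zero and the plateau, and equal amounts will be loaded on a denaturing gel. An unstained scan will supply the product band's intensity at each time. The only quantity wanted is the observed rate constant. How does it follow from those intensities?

Begin with the molecules. If each lane holds an amount N of probe, of which a fraction a can react, the amount of product at time t is

n(t) = Na[1 − exp(−kt)].

A linear detector records some signal b per unit of product, on top of a background C. The band therefore reads

P(t) = C + A[1 − exp(−kt)], where A = bNa.

Since N is the same in every lane, A is a constant. Brightness sets the height of this curve and has no effect on k.

Relative brightness does matter when two bands are combined into a fraction cleaved. In a denaturing gel, intact FAM–BHQ1 RNA can be more than half as bright as its product. Its intensity S must then be weighted by a product-to-intact brightness ratio f measured in that gel, giving P/(P + f × S). The unweighted ratio P/(P + S) has a denominator that changes during the reaction unless f is one, so fitting it can distort k.

This experiment asks only for k and has equally loaded lanes. One band is enough, and f never enters its equation.

1. Identify the product by its mobility and its absence from no-enzyme and inactive-enzyme controls.
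2. Scan below saturation, so that intensity is proportional to amount.
3. Integrate the product band in each lane, treating background consistently.
4. Fit P(t) = C + A[1 − exp(−kt)], leaving A, C and k all free.
5. Check that the points reach the plateau and that the residuals show no systematic trend.

The fitted amplitude is in scanner units and does not say what fraction of the RNA reacted, but that was not requested. Fit the product intensities without a brightness correction and report k.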